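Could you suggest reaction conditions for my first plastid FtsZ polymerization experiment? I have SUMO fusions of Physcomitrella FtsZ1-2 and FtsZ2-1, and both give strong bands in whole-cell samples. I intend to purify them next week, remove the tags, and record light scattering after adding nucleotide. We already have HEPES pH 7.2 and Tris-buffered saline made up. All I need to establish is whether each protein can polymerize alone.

Scattering reports clumps as well as filaments, and your two proteins clump at neutral pH or raised salt. That makes your stocks, like stromal or Arabidopsis recipes, poor choices. Sodium also suppresses activity.

Keep the preparations in pH 9.5 glycine buffer from lysis. For polymerization, put 7.5 µM protein in 37.5 mM glycine, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, brought to pH 10 with KOH, and add 5 mM GTP. Support for these conditions is limited, so examine stained grids with and without GTP before trusting a trace.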